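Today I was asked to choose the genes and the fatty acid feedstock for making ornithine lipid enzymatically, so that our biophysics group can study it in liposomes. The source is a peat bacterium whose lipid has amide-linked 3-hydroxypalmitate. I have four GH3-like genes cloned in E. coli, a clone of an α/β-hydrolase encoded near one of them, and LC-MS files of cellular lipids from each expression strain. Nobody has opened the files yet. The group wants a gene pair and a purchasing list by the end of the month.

My recommendation depends on knowing which candidate acylates ornithine, and those files cannot eliminate any of them. A working GH3-like enzyme may yield no visible product in intact E. coli. Too little free fatty acid could explain that, though it is unproven, and acid added to the medium gets converted to acyl-CoA. I will therefore screen all four in supplemented lysate first.

Palmitate goes on the order beside 3-hydroxypalmitate. The hydroxy acid can give such a faint signal that I might discard the right gene.

First I need extracts of each strain and a vector control, at roughly 1.5 mg/mL protein. For each acid separately, I will dry 10 µL of a 200 mM stock with 100 µL of 0.1% Triton X-100, take it up in Tris and sonicate for 20 minutes. The finished 200 µL reaction will also hold 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and 1 mM ornithine. That ornithine level is untested, so I may need to vary it.

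After 30–60 minutes at 30°C, I will quench with 500 µL methanol and 250 µL chloroform, complete the Bligh–Dyer separation and combine organic layers from several matching reactions for LC-MS. The neutral product mass is acid plus amino acid minus 18.011, which puts protonated N-palmitoyl ornithine at 371.327. I will check the hydroxy reactions for diacylated lipid too, as the host apparently adds some second chain. A real product must be missing from the control and collapse without ATP, magnesium or fatty acid.

Next I will try other chain lengths and amino acids, since these conditions and the qualitative preference for plain acids come from a single enzyme.

Finally, I will mix each active lysate with the hydrolase lysate and the hydroxy acid, whose hydroxyl accepts the second chain. I will recommend a pair that makes mainly mature lipid, backed by a native deletion if possible. The bulk order can wait until then.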